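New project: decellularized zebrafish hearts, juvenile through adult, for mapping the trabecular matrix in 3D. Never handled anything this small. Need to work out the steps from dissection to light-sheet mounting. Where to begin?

Begin with adult hearts, and embed them in agarose before decellularizing. The block gives you a handle and helps support trabeculae, which are mostly muscle and can collapse when the cells go. Treat these conditions as a pilot.

Euthanize by your approved method and dissect in cold, heparinized PBS under a stereomicroscope. Hold the heart by the bulbus, rinse out the blood, and relax it briefly in about 100 mM KCl. The adult ventricle is only around a millimeter across, so transfer it submerged in a BSA-coated, wide-bore pipette. Photograph it, then embed in 1% low-melting agarose, leaving a millimeter of margin.

Keep one block per well in a 24-well plate and change the liquid around it. Try 0.1% SDS at room temperature for 6, 24 and 48 hours, followed by 0.5% Triton X-100 for several hours. Wash well, give DNase I at 50 U/mL with magnesium and calcium for two hours at 37°C, and wash overnight. Choose the shortest treatment that removes nuclear and muscle staining.

Fix in 4% paraformaldehyde for an hour, then stain for laminin or collagen, allowing two days per antibody. A fluorescent NHS ester is a useful general label that avoids antibody cross-reactivity problems. Mount the trimmed block in fresh agarose in a capillary or FEP tube and image in PBS, adding beads if you need multiview registration. Avoid solvent clearing, which shrinks the matrix.

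Move to juveniles once adults work, staging by body length and shortening the extraction. Immature matrix may not stand alone even after gentle extraction. If trabeculae collapse, try crosslinking fresh hearts while the cells still hold their shape: 5 minutes in freshly made 5 mM EDC (a carbodiimide) in 0.1 M MES, pH 4.7, then rinse and embed. This is a mouse pancreas recipe, so check shape and muscle removal against hearts without EDC. Alternatively, infiltrate fresh hearts with 4% acrylamide, 0.05% bisacrylamide and 0.25% VA-044 without fixative, and polymerize at 37°C before extraction, which supports them from within. Always image a few fixed, intact hearts cleared with CUBIC alongside. They reveal any distortion, and may be your best route to mapping the smallest stages.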